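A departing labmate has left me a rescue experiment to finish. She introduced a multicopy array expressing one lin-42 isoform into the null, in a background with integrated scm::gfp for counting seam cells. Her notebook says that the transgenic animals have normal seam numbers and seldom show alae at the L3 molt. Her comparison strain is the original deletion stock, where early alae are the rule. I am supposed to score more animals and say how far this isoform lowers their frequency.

Above all, I need to test the rescue array in a null without scm::gfp. That marker by itself can leave lin-42 nulls with almost no early alae, so her line might look rescued even if the isoform did nothing. Scoring more of the same two strains cannot separate those explanations. Normal seam numbers don't help either, because marked mutants keep their 16 per side.

I will set up the plain null, the null with only the marker, and the null with only the rescue array. Marker suppression is known from a single allele, and the first two strains will show whether it applies to ours.

All three must hatch onto ample food, with more than fourfold extra eggs to cover larval arrest. Once I have confirmed that vulval invagination tracks the L3 molt, I will grade alae by DIC as absent, partial or complete, starting with 20 animals each. Fisher's exact test will cover both the any-alae and complete-alae fractions. If the remaining rescue is weak, I will add a promoter-only array before crediting the isoform.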